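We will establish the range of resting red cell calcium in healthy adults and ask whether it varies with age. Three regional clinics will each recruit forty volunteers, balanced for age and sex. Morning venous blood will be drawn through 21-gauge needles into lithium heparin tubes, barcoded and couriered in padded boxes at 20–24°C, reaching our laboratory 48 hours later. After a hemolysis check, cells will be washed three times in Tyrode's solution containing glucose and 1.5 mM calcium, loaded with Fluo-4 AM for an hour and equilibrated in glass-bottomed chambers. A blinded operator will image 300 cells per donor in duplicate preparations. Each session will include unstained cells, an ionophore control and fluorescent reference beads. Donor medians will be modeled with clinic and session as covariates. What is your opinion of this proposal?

A red cell keeps its free calcium at roughly tens of nanomolar against millimolar plasma calcium by continually running an ATP-driven pump. A resting measurement therefore depends on the cell remaining metabolically close to its circulating state.

Several handling concerns are minor. A 21-gauge needle and padded transport limit mechanical stress, heparin leaves extracellular calcium largely available, and the Tyrode's solution supplies both calcium and fuel. Hemoglobin attenuates fluorescence, but Fluo-4 is a practical choice for these cells, and the controls support a relative intensity range, though not absolute concentrations.

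The journey is harder to dismiss. At 20–24°C, blood cells keep consuming glucose in a sealed tube with no added nutrients. At a rough loss of five percent of the starting glucose per hour, the supply would be gone in about a day. Lactate accumulates, pH falls and ATP declines, weakening the pump while calcium continues to leak inward. Raised calcium can then open Gardos channels, causing potassium loss, shrinkage and membrane changes. All of this can precede lysis, so samples could pass the hemolysis check. Washing and loading in glucose may restore some cells, but the signal would then reflect recovery from starvation, with possible changes in dye loading as well.

Equal shipping times do not solve this, because a shared distortion still shifts the range, and clinic or session covariates cannot remove it. If tolerance of storage varies with donor age, transport could also create or conceal an age trend. Neither beads nor the ionophore control shows what the fresh cells were like.

The proposal is therefore very likely to be measuring storage effects along with resting calcium, although the size of the distortion is uncertain. One change is needed before recruitment: measure fresh blood, starting preparation within a fixed interval of roughly two to four hours after collection, whether through same-day transport or by bringing donors to the laboratory. The remaining procedure can stay as written.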